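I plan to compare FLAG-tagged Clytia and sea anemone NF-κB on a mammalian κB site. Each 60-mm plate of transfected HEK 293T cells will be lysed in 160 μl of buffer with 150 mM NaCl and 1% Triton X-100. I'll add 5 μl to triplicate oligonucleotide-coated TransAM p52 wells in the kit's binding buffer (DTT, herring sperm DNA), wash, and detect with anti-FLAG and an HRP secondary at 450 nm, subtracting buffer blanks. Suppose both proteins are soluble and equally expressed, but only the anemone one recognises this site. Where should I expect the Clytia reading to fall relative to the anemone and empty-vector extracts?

The straightforward expectation is that the Clytia extract will read about the same as empty vector, with the anemone extract well above both. Anti-FLAG reports only tagged protein left in the well after washing, so a protein that does not recognise the site should contribute little. Endogenous human NF-κB may bind the oligonucleotide, but it has no tag and will not be detected.

What could undo this is an abundant DNA-binding protein sticking to the oligonucleotide regardless of sequence. Your 5 μl is about 3% of a transfected plate, so there will be plenty of protein. To give a misleading signal, however, it would have to choose the small amount of immobilised probe over a large excess of herring sperm DNA, then stay attached through the antibody incubations and repeated washes. A protein with no sequence preference will mostly end up on the competitor, and nonspecific complexes generally dissociate quickly. Both proteins are also soluble and equally expressed, so there is no reason to expect aggregates or excess loading to inflate the Clytia reading.

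The straightforward expectation therefore holds. After blank subtraction, the Clytia A450 should be at or only slightly above the empty-vector value, and far below the anemone value. The empty-vector wells may themselves read a little above zero from lysate and antibody background, so use them as your baseline for no binding.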